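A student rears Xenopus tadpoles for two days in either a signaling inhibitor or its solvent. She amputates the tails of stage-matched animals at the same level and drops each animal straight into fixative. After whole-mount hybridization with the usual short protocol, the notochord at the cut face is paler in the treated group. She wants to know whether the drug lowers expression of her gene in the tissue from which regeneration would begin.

The right procedure follows from how the color forms. Precipitate accumulates where transcript has bound probe and probe has bound enzyme-linked antibody. As a rough guide, before saturation:

specific stain ≈ constant × transcript × access × development time.

For two groups developed equally long, time cancels, leaving:

stain ratio ≈ transcript ratio × access ratio.

Stain therefore follows transcript only when access is similar. In the notochord, access is high at a fresh cut and low once epithelium has grown over it, which takes less than a day. A comparison of fresh and healed stumps thus has unequal access built in. It calls for conditions chosen on the healed group, with proteinase K for 15 minutes, 10-minute washes in PBS with 0.2% Tween, and about 24 hours of BM Purple with levamisole. Even that only recovers detection, with no assurance that the access ratio reaches one.

In this experiment, the two days passed before amputation, and every animal was fixed as soon as it was cut. No wound had time to close. Both groups present an open notochord at the place being scored, so healing contributes nothing to the ratio. The short protocol is appropriate, and a day of development could hide a real difference by saturating both groups.

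The remaining steps follow from keeping the other terms equal:

1. Fix and digest both groups alike, using the usual times.
2. Use the same probe and antibody mixtures, with sense controls for each group.
3. Develop them side by side, and stop both while the darker group is still unsaturated.
4. Score the same region beside the cut without knowing the treatment.
5. Repeat across clutches.

Consistently paler staining over clean controls supports lower expression after drug treatment. Because the proportionality is only approximate, she should report the direction of the change and use a quantitative assay if she needs its size.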